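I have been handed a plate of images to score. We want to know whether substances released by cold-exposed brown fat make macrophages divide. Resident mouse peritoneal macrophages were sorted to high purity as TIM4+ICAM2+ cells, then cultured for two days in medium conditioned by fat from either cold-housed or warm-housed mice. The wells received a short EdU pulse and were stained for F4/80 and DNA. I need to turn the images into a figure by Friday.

My readout will be EdU in F4/80+ cells, so I should ask what else in these wells could carry F4/80. In a digest of cold brown fat, the answer would include monocyte-derived dendritic cells. They could supply much of the cycling signal while the macrophages barely divided, and I would have to separate the two before interpreting anything.

These wells, however, were seeded with sorted resident macrophages. The fat contributed only medium, so there is no incoming dendritic population to confuse with them. The ordinary count will answer the question.

I will hide the treatment labels, segment the nuclei and apply one EdU threshold throughout. For each well, I will divide the number of EdU+F4/80+ cells by the number of F4/80+ cells. I will also record cells per field to see whether DNA synthesis comes with a gain in numbers. Then I will average replicate wells and compare the media across independent preparations.

If labelling is higher with medium from cold fat, I will write that it stimulates macrophage cycling in culture.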